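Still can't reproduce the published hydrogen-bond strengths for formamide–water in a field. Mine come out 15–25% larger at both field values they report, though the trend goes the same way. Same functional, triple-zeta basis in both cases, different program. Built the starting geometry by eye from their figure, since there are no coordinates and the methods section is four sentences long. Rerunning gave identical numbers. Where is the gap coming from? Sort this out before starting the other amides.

My best bet is a different definition of strength, especially the counterpoise correction. Identical reruns only show that my calculation is repeatable. I'll compare zero-field values first, if they give one, because a gap there points away from the field setup.

Then I'll check these in order:

- They may have corrected for basis set superposition error. If I haven't, counterpoise will lower my values. Triple-zeta sets also differ, so I need to match the diffuse and polarization functions and any dispersion correction.
- Their energy reference may differ. I'll try relaxed and frozen monomers, with and without the field, then add zero-point energy, which can reduce binding by roughly a quarter.
- I may have built a different minimum. The cyclic complex has two hydrogen bonds and binds more strongly than the open ones, so I'll optimize both types and compare any reported distances.
- If only the field values disagree, I'll check direction, sign, automatic reorientation and units (one atomic unit is 51.4 V/Å).

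I'll accept an explanation only if it reproduces both field values. If a day's work doesn't settle it, I'll ask the authors for coordinates and an input, check my zero-field energy against a large-basis CCSD(T) calculation, and, if that agrees, start the other amides with one documented protocol.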